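In perfused chips of human proximal tubule cells, a compound can kill cells without clearly raising the injury marker KIM-1 in effluent. Expect a benzalkonium disinfectant supplied at about 100 nM to increase death over a week, yet cause no clear KIM-1 rise at ten times that concentration, even while polymyxin B raises it. That positive control therefore cannot validate another compound's negative result, so count dead cells directly.

This is not a like-for-like comparison, because dose, chips and timing differ along with the readout. The compound may suppress KIM-1 shedding, but early cell loss at the higher dose could instead leave too few cells to release it. Assay interference or a modest rise hidden by noise is also possible.

In two-day plate assays, expect little toxicity at 100 nM and half-maximal toxicity at a few micromolar. Duration, donor, assay, dosing or culture format could explain this difference from chips.

Staining and counting is workable, though not shown to outperform KIM-1 at matched benzalkonium doses.

1. Run every dose alongside vehicle and 1 μM polymyxin B controls, treating chips as the replicates. Collect effluent daily for KIM-1.

2. At the endpoint, perfuse the same chips luminally with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium, at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C.

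3. Count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei. Compare total nuclei with vehicle too, because detached cells escape staining.

4. Measure parent compound and metabolites in inlet medium and effluent by LC–MS/MS. Benzalkonium can be undetectable in effluent, possibly through uptake into cells or binding to plastic, both of which occur in plates. Run a cell-free chip to estimate losses to the device.

Anyone planning to rely on KIM-1 alone for a new compound should first confirm that it rises in the chips where cells die. If cells die or disappear without a rise, trust the counts and test assay recovery by spiking KIM-1 into effluent.

The mismatch applies to C14 benzalkonium chloride in Nortis chips with primary cells, and ochratoxin A also kills cells without clearly raising KIM-1. Check before assuming either outcome with other compounds, donors or platforms. KIM-1 remains useful for compounds known to raise it, such as polymyxin B. A flat result does not itself imply hidden toxicity, and injury in chips does not establish harm in people.

By default, pair KIM-1 with cell counts at every dose, and report no detectable injury only when both are negative and exposure is confirmed.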